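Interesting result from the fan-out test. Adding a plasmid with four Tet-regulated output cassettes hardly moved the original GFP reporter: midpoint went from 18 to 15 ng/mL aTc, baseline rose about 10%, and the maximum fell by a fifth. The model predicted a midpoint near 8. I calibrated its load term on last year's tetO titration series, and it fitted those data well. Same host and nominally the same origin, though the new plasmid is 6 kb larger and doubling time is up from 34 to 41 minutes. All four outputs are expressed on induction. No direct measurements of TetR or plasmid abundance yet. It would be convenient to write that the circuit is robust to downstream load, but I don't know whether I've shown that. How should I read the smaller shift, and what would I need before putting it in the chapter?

My best bet is that you added less load than you modelled, for two possible reasons. A larger, burdensome plasmid can run at lower copy number. And bare tetO sites tend to sequester TetR better than operators inside promoters, possibly because transcription initiation interferes with binding, so calibrating on bare arrays would overpredict your shift. Slower growth may also raise TetR, masking the shift. The lower maximum suggests resource competition.

Measure both reporter and load copy numbers against the chromosome by qPCR, including last year's strain, and TetR by western, then rerun the model. If it still overpredicts, recalibrate on intact promoters. Compare dose responses on three days with empty vector, a size-matched plasmid keeping the promoters but making no protein, and an operator-free plasmid with similar burden.

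Claim robustness only if the shift stays small with copy number and burden accounted for, and only for these four cassettes. Meanwhile, write that this construct lowered the midpoint by 17%, reporting the output and growth costs alongside.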